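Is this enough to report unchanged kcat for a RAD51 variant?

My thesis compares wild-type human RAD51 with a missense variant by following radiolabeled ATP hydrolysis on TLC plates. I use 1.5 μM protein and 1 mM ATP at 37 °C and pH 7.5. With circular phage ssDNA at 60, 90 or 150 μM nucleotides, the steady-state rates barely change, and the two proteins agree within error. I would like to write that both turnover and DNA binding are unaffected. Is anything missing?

Writing "unaffected" now could label a defective variant as normal, because your wild-type reference may be running well below its maximum. You have sampled only 40 to 100 nucleotides per protomer. RAD51 is most active near three and slows with surplus DNA, so a flat stretch that far out does not establish maximal activation. A turnover difference approaching twofold can vanish there.

Repeat both proteins with 0, 1.5, 3, 4.5, 6, 9, 15 and 45 μM nucleotides, leaving everything else alone. Expect the highest wild-type rate around 4.5 μM, but verify it, since this behavior has been characterized under few conditions.

Those curves also address binding. If the variant tops out at the same concentration but stays lower, and extra DNA does not help, weak binding is a poor explanation. If it needs more DNA to top out, remeasure your protein stocks and run an independent binding assay.

For kcat, use the common optimum and vary ATP from about 5 μM to 1 mM in triplicate. Fit v = kcat[E][ATP]/(Km + [ATP]) with [E] = 1.5 μM, and report both constants.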